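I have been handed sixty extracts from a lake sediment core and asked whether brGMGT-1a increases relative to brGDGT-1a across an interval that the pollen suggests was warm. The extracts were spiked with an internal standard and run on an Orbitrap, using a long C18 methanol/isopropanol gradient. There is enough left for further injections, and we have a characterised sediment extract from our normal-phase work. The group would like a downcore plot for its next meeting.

The whole plot depends on which peaks I call brGMGT-1a, so I need to settle that first. I am tempted to look a few minutes ahead of brGDGT-1a, because bridged isoprenoid tetraethers precede their unbridged partners on C18. That order cannot be assumed for branched ones. I should expect brGMGT-1a just after brGDGT-1a, as a double peak about 0.4 and 0.7 minutes later. An early window could give me a core full of false zeros, or a profile of some other lipid.

I will first find brGDGT-1a as [M+H]⁺ at m/z 1022.010 in each run. Then I will extract m/z 1019.994 and examine the following minute, including the brGDGT-1a tail, before looking through the remaining trace. My mass windows should be near 3 ppm, since the second carbon-13 isotope peak of brGMGT-1a sits only about 9 ppm below brGDGT-1a.

Next I need MS/MS on every candidate, because brGDGT-1b has the same formula as my target. Ready loss of a whole alkyl chain points to an unbridged compound, while the bridge suppresses that loss. The right mass at the expected time is not enough.

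Those offsets rest on marine particulates and one method, so I will measure my own. I will run our characterised extract in both separation modes, making sure it contains brGMGTs, and check that the distributions agree.

Once both peaks are confirmed, I will integrate both, without matching either to a particular normal-phase isomer. For each compound I will sum the protonated, ammonium and sodium forms where present and divide by the internal standard area.

Only then will I plot brGMGT-1a relative to brGDGT-1a against depth. I have no response factors, so I will label the axis as a peak area ratio. It can show a change across the warm interval, but it cannot give the true proportions.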